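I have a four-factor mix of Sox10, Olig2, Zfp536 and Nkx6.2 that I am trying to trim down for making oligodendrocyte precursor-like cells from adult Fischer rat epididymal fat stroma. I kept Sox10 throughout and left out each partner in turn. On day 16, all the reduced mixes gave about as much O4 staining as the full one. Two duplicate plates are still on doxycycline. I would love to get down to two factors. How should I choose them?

Sox10 on its own makes adipose stromal cells proliferate and turn O4-positive without fully converting. All your mixes contain it, so similar staining does not show that any partner is dispensable. Day 16 also precedes the first converted cells, which take three to four weeks.

Keep the duplicates induced in serum-free medium with EGF, bFGF and PDGF-AA, and fix one at four weeks and the other at six. If you lack vector-only and Sox10-only wells, start them now with a full-mix reference and fix them at matching ages.

Stain for nuclei and myelin-associated glycoprotein (MAG), which is absent at the outset and appears surprisingly early. Do not substitute MBP, MOG, CNPase or O1, as untreated cells already have them. Set the threshold from vector-only wells, scan entire wells, and calculate the percentage of cells that combine MAG with a compact soma and branching. Drop a partner only if that percentage and the colony count hold up without it. This approach rests on one group's qualitative comparisons, so check that your Sox10-only cells rarely show MAG.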